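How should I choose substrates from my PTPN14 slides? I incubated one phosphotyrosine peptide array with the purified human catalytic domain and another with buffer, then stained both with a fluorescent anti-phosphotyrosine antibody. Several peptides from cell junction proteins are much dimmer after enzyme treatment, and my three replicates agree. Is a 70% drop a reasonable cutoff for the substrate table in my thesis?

Run a catalytically inactive mutant at the same concentration before choosing any cutoff. Spots also dim when bound protein blocks the antibody or a contaminant alters the peptide, and both effects can replicate well. A dead enzyme can even give more hits than the active one.

For both proteins, calculate loss = 1 − (treated signal / buffer signal) at well-stained spots. Investigate shared hits instead of subtracting them, because cysteine mutants can trap real substrates.

Check that 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide preserve the signal. Either can also prevent binding, so probe treated slides with an antibody against PTPN14. Then strip treated and buffer slides with 6 M and then 3 M urea, for 20 minutes each, and wash with water before phosphotyrosine staining. Signal that returns was masked.

Finally, incubate the enzyme with soluble top hits, a random non-hit and a known substrate. Quench timed samples with 1% trifluoroacetic acid and look for dephosphorylated product by HPLC. Until then, title your table "Candidate substrates showing reduced antibody signal."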